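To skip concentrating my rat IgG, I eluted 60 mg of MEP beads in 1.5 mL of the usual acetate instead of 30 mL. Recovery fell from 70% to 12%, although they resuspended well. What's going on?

Most likely, the usual acetate (50 mM, I assume) is too weak now that the beads are at 40 mg/mL instead of 2. One small volume leaves more IgG bound at equilibrium. MEP also has to take up protons to release IgG, and both it and leftover wash buffer consume acid, of which you supplied twentyfold less. Check whether an unneutralised eluate is much above pH 4.

If you kept the beads, elute them again, as your IgG should still be there. Try two 3 mL portions of 0.5 M acetate, pH 4, for ten minutes each. It buffers better, and the salt may loosen binding even if the pH hadn't moved. Neutralise promptly and pool the best by A280.

The gain varies with beads and antibody, and can cost purity, so compare 0.1, 0.25 and 0.5 M on aliquots, run a gel, and keep the weakest that works. Failing that, use 30 mL of your usual buffer and a 30 kDa spin concentrator.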